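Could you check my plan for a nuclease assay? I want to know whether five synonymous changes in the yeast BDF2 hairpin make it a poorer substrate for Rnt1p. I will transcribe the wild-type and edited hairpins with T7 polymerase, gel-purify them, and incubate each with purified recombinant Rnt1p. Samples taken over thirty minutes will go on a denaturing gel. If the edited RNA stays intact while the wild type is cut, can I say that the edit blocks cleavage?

Your reaction contains only RNA, buffer and one purified enzyme, so you can read the gel directly. Synonymous edits need more care inside yeast, where a BDF2 hairpin edit creates a 3′ splice site that gets used, and rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion does. Your tubes have no spliceosome or translation, so a deletion control is unnecessary. Match the RNA and enzyme amounts, include no-enzyme lanes, and compare the fraction cut over time. If only the wild type is cut, report that the edit blocks cleavage in vitro.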